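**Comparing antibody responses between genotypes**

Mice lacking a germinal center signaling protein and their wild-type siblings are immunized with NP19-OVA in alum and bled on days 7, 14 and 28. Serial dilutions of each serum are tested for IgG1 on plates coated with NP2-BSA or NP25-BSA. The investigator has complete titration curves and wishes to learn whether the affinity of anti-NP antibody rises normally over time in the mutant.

A hasty verdict would reject this experiment because the immunogen is heavily haptenated, and would thereby waste suitable data. That objection applies when the aim is to measure competition between hapten-specific and carrier-specific B cells. Dense NP leaves carrier binders so scarce that shifts in dominance can disappear. Such work calls for two lighter conjugates with opposite hierarchies and a probe for each specificity.

This investigator is asking about affinity within the anti-NP response. NP-specific clones still mutate and undergo selection when OVA-specific cells are rare, so the conventional analysis applies.

For each serum, determine the titer on both coatings at the same absorbance threshold. Sparse NP2-BSA captures mainly high-affinity antibody, whereas NP25-BSA captures both high- and low-affinity antibody. Divide the NP2 titer by the NP25 titer and follow this index over time. Compare the genotypes with a model that accounts for repeated bleeds from each mouse, and show the NP25 titers separately as a measure of response size. A slower rise in the index supports impaired affinity maturation against NP.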